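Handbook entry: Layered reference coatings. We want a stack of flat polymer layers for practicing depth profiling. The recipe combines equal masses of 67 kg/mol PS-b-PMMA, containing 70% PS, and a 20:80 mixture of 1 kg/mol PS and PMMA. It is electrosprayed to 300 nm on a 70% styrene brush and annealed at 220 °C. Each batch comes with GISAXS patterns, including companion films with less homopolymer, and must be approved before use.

1. Calculate total PS as (1 − h)f + hs, because blending can change the morphology. Here h is the homopolymer mass fraction, and f and s are the PS fractions of the copolymer and additive. The result, 0.45, suggests lamellae, which appear below roughly 0.46–0.60, depending on additive ratio.
2. Expect mostly vertical lamellae, even through 300 nm. This brush would favor flat layers in a neat lamellar copolymer, but very short chains probably seek the substrate. Flat layers would shut out the abundant PMMA homopolymer, whereas upright layers admit both additives.
3. Follow the primary peak q* from the low-loading films, because the brightest peak may be another reflection.
4. Look for in-plane peaks at integer multiples of q* without a ring, which indicate vertical lamellae. A ring means randomly oriented material.
5. Image a cross section, because horizontal layers can hide behind the beamstop. Reject vertical or mixed films as depth references.
6. Test any replacement brush with the actual blend. The evidence covers just one copolymer, brush and thickness, and substrate enrichment is inferred.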